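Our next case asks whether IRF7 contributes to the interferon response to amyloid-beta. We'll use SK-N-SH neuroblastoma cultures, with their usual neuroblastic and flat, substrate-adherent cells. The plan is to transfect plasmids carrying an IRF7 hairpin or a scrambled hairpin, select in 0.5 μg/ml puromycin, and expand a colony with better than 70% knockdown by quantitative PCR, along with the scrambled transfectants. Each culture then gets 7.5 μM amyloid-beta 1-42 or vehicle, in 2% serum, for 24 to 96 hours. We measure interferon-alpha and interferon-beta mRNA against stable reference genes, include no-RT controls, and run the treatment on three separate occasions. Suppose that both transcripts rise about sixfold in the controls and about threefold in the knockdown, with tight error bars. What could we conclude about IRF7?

Suppose that IRF7 later proves irrelevant, even though the knockdown was real, the reference genes were stable and the no-RT wells were clean. The step that none of those checks examines is picking a colony. SK-N-SH is a mixture of neuroblastic and flat, substrate-adherent cells. A single colony descends from one founder and is likely to be dominated by one type, whereas the scrambled transfectants, apparently expanded as a pool, retain some mixture. The cultures may therefore differ in cell identity as well as in IRF7.

That difference would need to produce only a twofold change in induction. The flat, mesenchymal-like cells generally have stronger innate immune and inflammatory signalling than neuroblastic cells, so a shift of this size is entirely plausible. A neuroblastic colony could give threefold against a mixed culture's sixfold with no contribution from the hairpin. Choosing the colony for low IRF7 mRNA could even favour a founder that naturally expresses little of the whole interferon programme. Three treatments of the same cultures would reproduce this difference faithfully, giving tight error bars.

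Hairpin off-target effects are also possible with one sequence, but they are secondary to the clonal problem, and the same rescue experiment addresses both.

The result would show that this colony responds about half as strongly as the control culture, but it would not establish that IRF7 is responsible, plausible though that is. The comparison should be rebuilt using polyclonal pools with two independent hairpins, transient knockdown, or an inducible hairpin tested on and off in the same cells. Morphology and markers such as PHOX2B and vimentin should confirm matching composition. If the response still falls, and hairpin-resistant IRF7 restores it, IRF7 can be said to contribute.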